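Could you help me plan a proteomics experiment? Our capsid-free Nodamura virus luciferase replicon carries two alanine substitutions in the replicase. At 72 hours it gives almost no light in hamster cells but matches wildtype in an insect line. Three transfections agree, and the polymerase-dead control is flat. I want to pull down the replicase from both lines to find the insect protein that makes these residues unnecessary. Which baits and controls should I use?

Hold the pulldowns until you have sequenced the replicon from the insect cells. A rare revertant can outgrow a crippled mutant without leaving its cell, so there may be no rescuing protein to find. Repeats can agree because each applies the same selection.

1. Save some input transcript, and harvest RNA with luciferase readings at 4, 12, 24, 48 and 72 hours.
2. Treat with DNase and run RT-PCR across both codons, including a reaction without reverse transcriptase.
3. Sanger sequence the products. At each altered base, divide the wildtype peak height by the summed peak heights. Fractions below 10 to 20 percent may be invisible.
4. Confirm that replicon RNA clearly exceeds the polymerase-dead level. If it does not, sequence later samples or the negative strand.

A rising wildtype fraction means the substitutions are costly in insect cells too, which removes the premise for your pulldowns. Repeat from a freshly isolated, verified clone, since contamination looks the same.

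Proceed only if the alanines persist, the remaining sequence is unchanged and early kinetics match wildtype. Also compare wildtype amplification between lines, because weaker hamster replication could push a general defect below detection.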